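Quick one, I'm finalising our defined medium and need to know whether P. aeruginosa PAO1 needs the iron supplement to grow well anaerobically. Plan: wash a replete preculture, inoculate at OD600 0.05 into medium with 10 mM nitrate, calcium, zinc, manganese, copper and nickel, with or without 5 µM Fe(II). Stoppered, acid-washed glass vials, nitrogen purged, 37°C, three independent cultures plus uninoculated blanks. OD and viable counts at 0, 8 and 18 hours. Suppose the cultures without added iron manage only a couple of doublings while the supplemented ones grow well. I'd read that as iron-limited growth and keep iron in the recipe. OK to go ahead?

Let's ask whether adding Fe(II) could help these cultures other than by feeding them iron. It scavenges oxygen, but 5 µM can consume only roughly 1 µM, and trace oxygen would not harm PAO1 anyway. It is also far too dilute to matter as an energy source, and its counterion should be negligible in a complete medium.

Next we have the glass, stoppers and salts, any of which could contribute iron, while the replete inoculum brings its own stores. All of these would help the unsupplemented cultures and narrow the gap. A couple of doublings followed by a stall is much what we would expect as stored iron is diluted. Washing and the abrupt shift to anaerobic growth could cause a lag, but both arms get the same treatment.

The other metals deserve a closer look. Zinc, nickel and manganese can compete with iron, and copper can damage iron-sulfur proteins without oxygen, so they may raise the iron requirement. That would matter if we wanted a universal minimum, but they belong to the recipe being tested, so any extra demand is one we need to meet.

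Nitrate at 10 mM may cap the yield, yet good growth with iron would show that it supports more than the stalled cultures achieved. Those cultures might accumulate toxic nitrite or nitric oxide, but the enzymes that clear both require iron, so this would be another consequence of the shortage. Finally, precipitates could add turbidity, though very little at this iron concentration, and the blanks and viable counts cover that.

I would go ahead as planned. If you see that difference, I am confident that omitting iron risks poor anaerobic growth in this medium, and keeping the supplement is the right decision.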